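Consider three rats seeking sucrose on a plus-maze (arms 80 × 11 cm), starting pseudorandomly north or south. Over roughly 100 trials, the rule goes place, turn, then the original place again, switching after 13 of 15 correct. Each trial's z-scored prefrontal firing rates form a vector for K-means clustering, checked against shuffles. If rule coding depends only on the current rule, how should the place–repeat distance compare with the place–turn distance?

The two place blocks require the same routes, whereas the turn block changes one of them. Suppose that the place rule is "go east" and the turn rule is "turn right". From the south, both send the rat east. From the north, the place rule sends it east and the turn rule sends it west. Prefrontal neurons can respond to path and speed, so could movement upset the comparison?

To reverse the expected order, movement would have to make the two place blocks differ more than place and turn do. Routes push the other way. Starts are mixed throughout, and by 13 of 15 correct the rat is making essentially the same journeys in both place blocks. Changes in speed or precise trajectory could separate those blocks, for example if the rat slows as it fills with sucrose. But gradual slowing would also affect the turn block, and the extra change by the repeat would have to outweigh both a different rule and a different route on half the trials. Nothing given suggests an effect that large.

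**If coding depends only on the current rule, the place–repeat distance should therefore be clearly smaller than the place–turn distance.** Returning to the place rule should restore the original firing pattern. The distance will not be zero, because each centre is estimated from a limited number of noisy trials, but with stable behaviour it should approach the distance between random subsets of one place block. K-means should tend to group the two place blocks together and separate them from the turn block better than it does in shuffled data.

Working backwards from real data to rule coding would call for comparing trials with the same route and similar speed, which the south starts allow here. If the repeat were still as distant as the turn block on those trials, the current rule alone would not explain the activity.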